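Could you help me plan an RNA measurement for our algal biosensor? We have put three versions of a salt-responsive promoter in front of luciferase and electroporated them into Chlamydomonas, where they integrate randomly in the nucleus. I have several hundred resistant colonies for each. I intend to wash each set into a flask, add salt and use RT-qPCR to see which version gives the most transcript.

Screen individual colonies for luciferase before extracting any RNA. Test about 160 per promoter after salt induction, subtracting the parent's signal and dividing by chlorophyll fluorescence. Anywhere from under 5% to about 80% may express, and silent clones often dominate. In a mixed flask, they can dilute the transcript until RT-qPCR misses differences that luciferase detects.

If few express, retest each promoter's five brightest clones and extract their RNA. Report a comparison of top expressers, giving the fraction expressing separately. Evidence is thin and labs' experiences differ, so check that transcript tracks light output in your cultures.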